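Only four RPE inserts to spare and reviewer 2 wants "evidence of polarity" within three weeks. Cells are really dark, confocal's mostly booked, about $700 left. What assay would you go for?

I'd run a PEDF ELISA on apical and basal medium. It shows functional polarity, pigment doesn't interfere, and all four inserts survive. One kit should roughly fit your budget, but check price and delivery today.

- Measure TEER first, subtracting a blank insert. This supports an intact barrier, though it doesn't prove polarity.
- Add fresh medium to both sides, collect at 24 hours, record the volumes, spin and freeze. Repeat twice, keeping unused medium as a blank.
- Use a couple of strips to test dilutions from 1:100 to 1:10,000, since mature RPE makes a lot of PEDF.
- Multiply concentration by chamber volume and plot paired amounts, expecting more apically. Average the repeat collections, because your n is still four.

Afterwards, fix two inserts for cryosections if you can borrow antibodies. Apical ezrin or Na/K-ATPase against basolateral bestrophin-1 or basal collagen IV is visible on an ordinary widefield microscope, and cross-sections largely sidestep the pigment. Compare each membrane marker's intensity per area on the two sides. This is also my fallback if the kit is delayed or the ratio is unconvincing.

VEGF, which should be mainly basal, can support the staining if you already own that kit. Keep to 24 hours, since short collections on coated inserts can look flat or reversed even in polarized cells. TEM showing apical microvilli and basal infoldings is better if the reviewer means structure, provided your core can meet the price and deadline.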